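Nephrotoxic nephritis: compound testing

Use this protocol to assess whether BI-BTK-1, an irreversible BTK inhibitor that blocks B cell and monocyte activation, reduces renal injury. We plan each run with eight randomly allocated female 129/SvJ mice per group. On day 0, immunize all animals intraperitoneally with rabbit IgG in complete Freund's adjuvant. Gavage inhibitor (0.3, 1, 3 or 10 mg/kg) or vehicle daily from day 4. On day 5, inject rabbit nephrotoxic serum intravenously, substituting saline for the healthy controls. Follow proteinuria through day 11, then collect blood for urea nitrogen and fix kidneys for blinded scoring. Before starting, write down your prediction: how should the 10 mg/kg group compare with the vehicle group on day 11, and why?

Start with the injected rabbit antibody, which binds the glomerular basement membrane whether or not BTK is inhibited. Mouse antibodies primed by the day 0 immunization then bind that planted IgG. Because dosing starts on day 4, you might worry that priming is already under way and that the nephrotoxic serum bypasses B cells anyway. However, the deposits cause much of their damage by activating myeloid cells through Fc receptors, which signal through BTK. The inhibitor is present a day before challenge, and irreversible binding should sustain its effect between daily doses. Deposits can therefore persist while inflammation falls.

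Complement and direct antibody injury could still let some protein through the filter. To erase the benefit, these routes would have to dominate through day 11, which is unlikely in this preimmunized, strongly inflammatory model.

Filtered protein is then partly reclaimed by the tubules, and the remainder reaches urine of variable concentration. Dilution or failing filtration could make a sick mouse look better, but hardly enough to conceal heavy proteinuria. Normalizing to urine creatinine handles dilution, while retained urea and histology would expose renal failure. Both groups also share the gavage and adjuvant effects on hydration.

I would predict that the 10 mg/kg group has markedly less proteinuria, lower blood urea nitrogen and lower glomerular and tubular injury scores than the vehicle group on day 11, possibly approaching the healthy controls. The main reason is suppression of Fc receptor-driven monocyte and macrophage activation, with reduced B cell responses a secondary contribution.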